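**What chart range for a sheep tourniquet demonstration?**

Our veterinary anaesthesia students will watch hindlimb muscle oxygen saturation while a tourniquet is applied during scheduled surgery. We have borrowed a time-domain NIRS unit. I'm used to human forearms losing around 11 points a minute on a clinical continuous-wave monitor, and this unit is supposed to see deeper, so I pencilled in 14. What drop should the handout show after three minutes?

**Best answer:** Record that muscle with the borrowed unit before printing a number. Desaturation rates depend strongly on the instrument, and deeper sensing does not guarantee a faster fall. Calculating from oxygen consumption can mislead just as badly.

Even on resting human forearm, time-domain readings may lose only about 4 points per minute, going from 70% to roughly 58% in three minutes. That figure has limited support and isn't a sheep reference. Fit the first-minute slope during a few scheduled procedures, then draw baseline minus three times that rate, assuming the decline stays linear.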